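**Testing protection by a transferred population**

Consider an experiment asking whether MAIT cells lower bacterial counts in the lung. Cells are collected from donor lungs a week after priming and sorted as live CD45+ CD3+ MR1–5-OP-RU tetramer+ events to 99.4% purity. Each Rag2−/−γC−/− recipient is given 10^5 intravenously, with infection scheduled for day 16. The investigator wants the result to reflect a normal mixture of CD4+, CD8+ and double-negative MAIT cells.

The T cells recovered from such mice descend from everything injected, including sorting errors. In an empty lymphoid compartment, a trace of conventional T cells can become roughly one T cell in ten by the time of infection.

Remove them with two intraperitoneal treatments, each containing 0.1 mg anti-CD4 and 0.1 mg anti-CD8. Give the first on day 2 and the last on day 5 or 6, and allow at least fourteen days from transfer before infection.

Investigators may avoid this step for fear of retaining only double-negative MAIT cells. That fear overstates the lasting damage. Once the graft has expanded, MAIT frequency is little altered and the three subsets occur in near wild-type proportions, for reasons not yet established. All three belong in the analysis.

Temporary losses or small shifts remain possible. Verify clearance, absolute MAIT numbers and subset balance against untreated recipients, and rule out antibody masking if a coreceptor seems absent. Mice given antibodies alone provide the control for bacterial counts. Prolonged dosing or other tissues require separate validation.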